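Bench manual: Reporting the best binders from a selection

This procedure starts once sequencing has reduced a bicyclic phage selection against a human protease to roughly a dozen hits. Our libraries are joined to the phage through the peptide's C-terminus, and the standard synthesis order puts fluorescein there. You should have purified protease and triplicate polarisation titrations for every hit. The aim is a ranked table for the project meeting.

1. Obtain an unlabelled affinity before rejecting anything. Fluorescein can shift a nanomolar peptide into the micromolar range even at the end that carried phage. Triplicates cannot reveal this, since every well contains the same conjugate. Give priority to hits with no sequence relatives, because losing one loses a family.

2. Add an N-terminally labelled version when funds allow, with the same short spacer. A gap between the two forms well beyond replicate scatter points to interference.

3. Titrate protease into about 1 nM of each conjugate and fit the quadratic binding equation, which allows for depletion.

4. For the unlabelled measurement, use surface plasmon resonance (SPR) or displace a tracer that is 50–80% bound. Fit displacement with the full competitive equilibrium and that tracer's own Kd. Move to SPR if values cluster near the protease concentration, where tight binders become indistinguishable, or if nothing is displaced, since the sites may differ.

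5. Sort the table by unlabelled affinity. Evidence on label interference here is limited and does not establish either terminus as generally safer.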